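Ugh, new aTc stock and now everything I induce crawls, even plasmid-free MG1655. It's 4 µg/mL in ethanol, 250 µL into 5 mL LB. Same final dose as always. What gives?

It's almost certainly the ethanol. Adding 250 µL to 5 mL gives nearly 5%, which is enough to slow E. coli badly, plasmid or not. Your aTc dose of about 200 ng/mL is fine, but the stock is far too dilute.

Make a 200 µg/mL stock and add 5 µL per 5 mL, which gives the same dose with only 0.1% ethanol. From powder, it's easiest to make 2 mg/mL and dilute that tenfold. Keep aliquots at -20 °C, wrapped in foil. If the dilute stock is all you have today, 50 µL gives about 40 ng/mL and 1% ethanol. That induces many tet systems well, though it needs a matching solvent control and may not reproduce your usual expression level.

To confirm, grow MG1655 with no addition, with 250 µL of plain ethanol, and with 250 µL of the current stock. The last two should crawl equally. If the stock is clearly worse, check the dilution arithmetic, because aTc itself inhibits growth at a few µg/mL.

Repeat any experiments that used this stock, since that much ethanol triggers stress responses and changes expression as well as growth.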